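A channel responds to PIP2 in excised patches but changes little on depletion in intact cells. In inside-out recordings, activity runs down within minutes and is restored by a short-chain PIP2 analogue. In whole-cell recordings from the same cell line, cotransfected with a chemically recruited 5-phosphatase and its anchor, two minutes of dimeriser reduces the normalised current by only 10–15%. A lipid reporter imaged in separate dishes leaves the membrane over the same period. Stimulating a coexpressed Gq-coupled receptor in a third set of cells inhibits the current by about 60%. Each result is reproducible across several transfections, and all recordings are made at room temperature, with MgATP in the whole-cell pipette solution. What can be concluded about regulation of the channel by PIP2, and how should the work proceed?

PIP2 can support this channel's activity, but physiological regulation by PIP2 remains unproven. Most likely, the channel binds it tightly enough to survive partial depletion, or is sustained by the PI4P that the 5-phosphatase produces. Receptor stimulation lowers both lipids, but could also inhibit through PKC, calcium or Gq itself.

1. Check the baseline. The phosphatase is active before recruitment and may already have suppressed a sensitive current, even with the reporter still at the membrane. This varies between setups, so compare pA/pF before dimeriser against inactive enzyme plus anchor, keeping cells with little current. If it is lower, the 10–15% describes only the surviving current, and a voltage-sensitive phosphatase is a better test.

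2. Confirm depletion in the patched cells, since separate dishes don't establish that these cells received every component or behaved the same under dialysis. Image the reporter while recording, extend dimeriser to five minutes and run KCNQ2/3 as a positive control. If that resists too, adjust expression or use perforated patch.

3. Recruit Pseudojanin, which removes both PI4P and PIP2, alongside its single-activity and inactive controls, again comparing baselines. Strong inhibition only with the dual enzyme implicates PI4P, either acting directly or feeding PIP2 resynthesis.

4. Compare diC8-PIP2 and diC8-PI4P at roughly 1–100 µM in excised patches. A PIP2 EC50 well below that of KCNQ2/3 supports high apparent affinity, while rescue by PI4P shows that it can substitute.

5. Repeat receptor stimulation with a PKC inhibitor and, separately, 10 mM BAPTA, remembering that calcium buffering also dampens PLC. Blunted inhibition after PIP5K overexpression would favour lipid depletion.

If baselines match and verified loss of both lipids still does little, PIP2 is probably a tightly bound cofactor, with the receptor acting through another signal.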